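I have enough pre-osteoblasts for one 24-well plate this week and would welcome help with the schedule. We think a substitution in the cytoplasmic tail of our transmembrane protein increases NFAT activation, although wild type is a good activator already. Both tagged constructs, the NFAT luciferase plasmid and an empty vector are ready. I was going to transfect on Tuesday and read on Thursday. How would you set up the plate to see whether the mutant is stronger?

Reporter responses to overexpressed activators can level off, and once they do, the weaker protein catches up. A roughly threefold advantage can be gone by 24 hours, so Thursday could give you a misleading tie.

Transfect at eight on Tuesday morning and lyse at about five that afternoon. Nine hours can be enough even for a transmembrane protein that reaches NFAT indirectly.

Give replicate wells 100 ng of reporter plus 100 ng of mutant, wild type or empty vector. Reserve matching wells for a tag immunoblot at the same harvest. Divide each construct's light output by that of empty vector, then divide the mutant's value by wild type's. Use spare wells for a second effector dose, keeping total DNA equal across the plate, to see whether both responses still depend on dose.

This timing rests on limited evidence. If both signals sit near background, go somewhat later next week. If both are high and insensitive to dose, go earlier or dilute the effector in twofold steps down to about 6 ng. Quote the hour and dose with your ratio.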